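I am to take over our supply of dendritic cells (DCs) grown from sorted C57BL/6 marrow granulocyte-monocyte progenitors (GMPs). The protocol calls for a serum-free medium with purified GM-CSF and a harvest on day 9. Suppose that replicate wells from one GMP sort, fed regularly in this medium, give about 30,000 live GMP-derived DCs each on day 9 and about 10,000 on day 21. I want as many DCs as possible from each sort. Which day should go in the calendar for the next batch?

The day on which DC numbers peak in a GM-CSF culture depends on which progenitor went into the well. With C57BL/6-background cells in GM-CSF-conditioned medium, monocyte-dendritic cell progenitors peak within a week, whereas GMPs peak after the second week. In that system, day 9 would catch GMPs too early and make a productive culture look poor, so I would feed them for about three weeks.

Our medium is different, though, and that schedule isn't established for it. The way to decide is to seed replicate wells from a single GMP sort and count live GMP-derived DCs on the usual day and on day 21. A clearly higher late count would tell me that we harvest too soon.

The figures above are exactly that comparison. They come from one sort, in our own medium, and they are absolute numbers rather than percentages. The late count is the lower one, so waiting would cost twelve more days of culture and about two thirds of the yield. I will put the harvest down for day 9, as the protocol says.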